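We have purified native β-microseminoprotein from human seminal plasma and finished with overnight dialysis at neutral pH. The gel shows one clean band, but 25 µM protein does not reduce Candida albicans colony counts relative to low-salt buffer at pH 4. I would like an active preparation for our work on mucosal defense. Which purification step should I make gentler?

Try EDTA before changing the purification. Bound calcium can block this protein's activity even at pH 4, and neutral dialysis does not reliably relieve the inhibition.

Repeat your assay with two extra conditions: protein premixed with EDTA at 25 µM each, and 25 µM EDTA alone to reveal chelator toxicity. Plate replicates after four hours at 37°C and calculate percent killing as 100 × (1 − mixture colonies / EDTA-only colonies).

If killing appears, keep the preparation. Otherwise, try 50 µM EDTA with its own control, alongside known active material, before blaming your procedure.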